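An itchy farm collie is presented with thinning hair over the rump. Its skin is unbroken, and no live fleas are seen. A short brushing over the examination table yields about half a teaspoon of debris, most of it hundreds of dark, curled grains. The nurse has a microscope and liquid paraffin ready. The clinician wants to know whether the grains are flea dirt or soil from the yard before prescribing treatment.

Mount a pinch of the debris in liquid paraffin and identify it under the microscope as planned. Remove the hair, apply a coverslip and scan in rows at ×40 total magnification, with moderate light and the condenser lowered. Dark red, comma-shaped or round particles indicate flea dirt. Note any mites or eggs as you go.

Microscopy becomes unreliable when a coat yields only one or two small particles, probably because these are easily overlooked among scale and grit. If such a trace would change treatment, the dry debris should be halved, with one half examined on a slide and the other tested for reddish halos on wet blotting paper. Either positive then counts.

This collie, however, has supplied hundreds of the grains in question. Any pinch will contain many, and overlooking a few cannot alter the answer. The slide is still worthwhile, because the naked eye can mistake soil for flea dirt, but a second test would add little. If the grains have the characteristic appearance, record flea dirt as present and treat.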